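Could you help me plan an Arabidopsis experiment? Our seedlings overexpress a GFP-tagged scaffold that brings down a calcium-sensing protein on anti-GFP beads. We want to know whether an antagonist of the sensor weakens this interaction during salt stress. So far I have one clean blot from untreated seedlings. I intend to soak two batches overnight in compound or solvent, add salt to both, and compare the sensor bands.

Find out what salt alone does before you use the compound. If salt separates the proteins and the antagonist prevents that, your treated sample will have the stronger band. With only two salted batches, you could mistake this for tighter binding. Mammalian cells offer a precedent, as CGS9343B stops EGF from releasing calmodulin from overexpressed KSR1 while sparing resting binding. Whether your pair acts similarly needs testing.

1. Extract and wash parallel samples in 1 mM calcium or 1 mM EGTA. Keep the buffer that preserves the complex, since losing it everywhere would conceal any drug effect.
2. Harvest drug-free seedlings after 0, 1, 5 and 10 minutes of salt, extending the series if binding is still changing. Note the direction and select a time on the plateau.
3. Prepare four groups: solvent, solvent plus salt, antagonist, and antagonist plus salt. Repeat with at least three independent sowings. Handle extracts identically. Differences formed in living cells can persist through immunoprecipitation, so do not assume rebinding will level them.
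4. For each lane, calculate R = sensor signal / precipitated scaffold signal, scaled so that unsalted solvent equals 1.
5. Calculate R(salt) − R(no salt) within each treatment. A value near −1 for solvent and near 0 for antagonist, with matching baselines, indicates blocked release. If salt builds the complex, look for reduced assembly. If the drug lowers unsalted binding, it disrupts the resting complex.
6. Verify that the overnight soak leaves seedling viability, protein abundance and other scaffold partners unchanged. Measure an early salt response too, because seedlings that fail to sense salt could also retain the complex.
7. Assay downstream signaling in membrane and soluble fractions. Extra complex can accompany weaker output.
8. Repeat with a chemically unrelated antagonist and native scaffold levels before generalizing. Even then, retention does not prove direct stabilization by the drug.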